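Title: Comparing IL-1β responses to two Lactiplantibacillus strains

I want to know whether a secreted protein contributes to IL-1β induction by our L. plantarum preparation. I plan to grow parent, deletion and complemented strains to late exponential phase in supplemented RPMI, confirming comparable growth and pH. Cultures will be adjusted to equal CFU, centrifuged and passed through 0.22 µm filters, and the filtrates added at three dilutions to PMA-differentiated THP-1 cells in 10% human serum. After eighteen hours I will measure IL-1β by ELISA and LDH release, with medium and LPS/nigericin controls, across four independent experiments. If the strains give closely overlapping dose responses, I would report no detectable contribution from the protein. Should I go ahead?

Overlapping curves would be informative only if the parent filtrate delivers the protein and the cells can register its effect. Lactic acid can alter macrophage responses, but matched growth and pH, together with LDH, make it an unlikely source of strain differences. Growing the bacteria in RPMI avoids the stimulatory ingredients of MRS broth, and complementation covers unintended effects of the deletion.

The larger concern is that testing a filtrate assumes an exported protein floats free. L. plantarum has a thick, negatively charged wall, and many of its exported proteins stay attached through wall-binding domains or charge. Acidification can favor that retention. Unless you have already detected this protein in the medium, it could be leaving with the pellet, with further loss on the filter. Parent, deletion and complemented filtrates would then all lack it and give matching curves, even if it matters in your preparation. None of your controls would reveal this.

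There is also the question of signal. IL-1β release requires both precursor synthesis and processing, and filtration removes the bacteria whose uptake can help trigger processing. LPS/nigericin supplies its own strong stimuli, so it cannot show that the filtrate is sufficient. However, PMA-treated THP-1 cells often release IL-1β in response to TLR2 ligands alone, and your medium control and dilutions will show whether the parent response is at baseline or saturated. Either would be uninformative, but I would not add a second stimulus in advance.

I would go ahead with one addition: first confirm by immunoblot or targeted mass spectrometry that the protein is in the final parent and complemented filtrates, comparing against the pellets and the deletion strain. Retention is plausible, though I cannot say it is likely without knowing the protein. If it is present and the dose responses overlap, I would be fairly confident reporting no detectable contribution in cell-free filtrate. If it is absent, its contribution remains untested.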